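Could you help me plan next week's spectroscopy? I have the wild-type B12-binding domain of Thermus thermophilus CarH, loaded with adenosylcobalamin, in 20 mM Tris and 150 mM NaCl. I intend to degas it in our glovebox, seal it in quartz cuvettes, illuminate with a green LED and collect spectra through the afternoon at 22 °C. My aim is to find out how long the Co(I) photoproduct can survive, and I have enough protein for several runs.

The most important change is to move the protein into phosphate before you illuminate it. In this domain, anaerobic Co(I) becomes Co(II) faster in Tris, where conversion is complete in about an hour at room temperature. Your present plan could give beautifully repeatable curves and still underestimate how long Co(I) can survive. This is already established for your construct, so you need not spend protein confirming it.

1. Prepare 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. This is a reasonable first recipe, though it has not been tuned for maximum lifetime.

2. Exchange the protein thoroughly, in the dark or under dim red light, using a desalting column or repeated dialysis. Tris might react with Co(I), or phosphate might stabilise the bound cofactor, but neither idea has been tested. A full exchange covers both, whereas adding phosphate to your stock leaves the Tris behind.

3. Make the sample anaerobic and seal replicate cuvettes inside the glovebox. Oxygen destroys Co(I) in either buffer, so the exchange does not relax this requirement.

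4. Equilibrate at 22 °C and record a dark spectrum. Give each cuvette the same LED exposure, and start timing when it ends.

5. Follow Co(I) at 388 nm and Co(II) at 475 nm. Expect a slower conversion that still proceeds, and allow recording to continue well beyond an hour.

6. Estimate the half-life from the time taken for the 388 nm signal to fall halfway to its final level, and check that the 475 nm signal rises correspondingly. Extend the run if the endpoint is unclear.

7. Avoid assigning the remaining decay entirely to the protein or to trace oxygen, since it too was measured in a particular solution. Report the phosphate half-life with buffer concentration, salt, pH and temperature, and use the same conditions for any variant you later compare with it.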